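When you buy fucoidan for a bioassay, it is natural to take a plausible molecular weight and carbohydrate infrared bands as confirmation of the label. Yet a powder sold as fucoidan can show both and contain no detectable fucoidan. It gives a weight-average molecular weight near 10 kDa, the low end for fucoidan, by size-exclusion chromatography with multi-angle light scattering (SEC-MALS), and it absorbs at 1000–1100 cm⁻¹ as polysaccharides do. It has no detectable fucose or uronic acids and almost no sulfur, and its only detectable sugar is mannitol.

The carbohydrate bands come from that mannitol. Why the powder appears about fifty times larger than mannitol (182 Da) is unknown. Whatever the reason, molecular weight cannot establish identity.

This failure is known for one product, from ApexBio. How often it occurs in other lots or products isn't established, so don't assume that an unchecked lot is sound. Some other commercial fucoidans do contain fucose and sulfate, but even one with a sulfate band and a typical molecular weight can have a sugar profile that is about two-thirds glucose and under a tenth fucose.

Unless your lot has been independently characterized, check it before purifying, dosing or describing it. Record an ATR-FTIR spectrum of the dry powder and look for the sulfate band near 1210–1260 cm⁻¹ and the uronic acid band near 1620 cm⁻¹, both of which the mannitol powder lacks. Set aside a lot with no sulfate band, but don't take the band's presence as proof of purity.

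Sugar and sulfur analyses expose both mannitol-only and glucose-rich powders. Hydrolyze 10 mg in 2 M trifluoroacetic acid at 120 °C for 2 hours, dry it, redissolve it and run anion-exchange chromatography with pulsed amperometric detection (HPAEC-PAD), with mannitol among the standards. Measure carbon and sulfur by combustion analysis, using ICP-OES for trace sulfur. Estimate sulfates per sugar as 2.25 × (%S/%C), assuming six-carbon residues and that all sulfur is bound sulfate. In fucose-rich Laminaria japonica and Undaria pinnatifida products, expect fucose to make up roughly 40% of the detected sugars, with nearly one sulfate per sugar. Glucose-rich material can have only about one sulfate per ten sugars.

Once identity is confirmed, SEC-MALS remains appropriate for measuring size. Confirmed identity doesn't guarantee activity, which still needs its own assay.

Use a powder as fucoidan only if fucose is a major sugar and sulfate is substantial. Otherwise, replace it or describe it by what it actually contains, whatever its molecular weight.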